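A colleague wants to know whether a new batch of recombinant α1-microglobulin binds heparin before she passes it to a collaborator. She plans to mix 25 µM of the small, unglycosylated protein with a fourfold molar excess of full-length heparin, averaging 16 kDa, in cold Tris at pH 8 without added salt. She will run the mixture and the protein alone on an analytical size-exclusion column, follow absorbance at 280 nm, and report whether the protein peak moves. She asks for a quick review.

A small protein, long heparin chains and little salt are a combination that deserves care when a binding site is being mapped by hydrogen–deuterium exchange mass spectrometry. There, even equal molar amounts can produce apparent protection everywhere and badly reduce peptide coverage. One would start at five proteins per chain with 30 seconds of labeling and, since labs report differing outcomes, check it against 2:1, 1:1 and heparin-free samples.

Her readout, however, is the elution position of intact protein. She has no peptides to recover and no need to tell one part of the surface from another. The mapping problem cannot affect that measurement, and excess heparin helps by driving more protein into the complex. Cutting the dose could leave more free protein and make the shift harder to see.

The ordinary procedure is appropriate.

1. Equilibrate the column in the same cold Tris used for mixing. Added salt would weaken this mainly electrostatic interaction.
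2. Prepare 25 µM protein with 100 µM heparin. For 16 kDa chains, that is 100 × 16 / 1000, or 1.6 mg/mL.
3. Prepare protein alone and heparin alone at matching concentrations. Heparin absorbs little at 280 nm, but its blank will reveal any absorbing impurities.
4. Incubate all three for the same time, spin them briefly, and inject equal volumes at the same flow rate.
5. Repeat the protein-only injection to establish how much its elution volume varies between runs.
6. Overlay the traces and look for loss of the free peak together with the appearance of earlier-eluting protein. Compare total areas to confirm that the sample came off the column.

A reproducible move to earlier elution, larger than the variation between runs and absent from the blank, answers her question. She should go ahead with the fourfold heparin excess as planned.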